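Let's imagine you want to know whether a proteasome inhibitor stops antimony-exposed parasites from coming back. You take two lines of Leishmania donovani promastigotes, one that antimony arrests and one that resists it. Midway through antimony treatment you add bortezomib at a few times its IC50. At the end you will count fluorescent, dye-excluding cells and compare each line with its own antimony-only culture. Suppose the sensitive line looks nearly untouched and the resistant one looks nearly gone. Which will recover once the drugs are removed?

Most of you will pick the sensitive line. Yet with this treatment, most of its cultures fail to regrow within three weeks, and the resistant line comes back reliably.

Could the controls be creating part of that reversal? My guess is that they are. One control sits arrested while the other starts dividing again, so a minute percentage of the second may contain more cells capable of growth. It takes only a few, down near your detection limit, to repopulate a culture. And are the sensitive line's intact cells finished, or just slow, perhaps from drug that survived the wash? I would guess either could be true, so we will build in a test.

First, prepare several independent cultures for each line, dose and schedule, and give each its antimony-only comparison. Second, when treatment ends, write down the actual number of viable cells as well as the percentage. Third, wash at 1800 × g for 10 minutes and put the cells in drug-free growth medium at 26 °C. Fourth, look for swimming promastigotes every week for 21 days. Your result is the number of cultures that regrow over the number you started. That is the step that matters most.

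Fifth, leave the negative flasks in the incubator for six to eight weeks. These parasites can take five weeks to return from antimony by itself. In your notebook, write "no regrowth by day 56", or whichever day you stopped.

Finally, to tell slow from finished, take treated and control cells, count the viable ones, wash them thoroughly and plate a limiting dilution. Read the plates weekly over six to eight weeks and compare regrowth per cell you called viable. If the treated cells catch up, you were seeing delay. If they stay far behind, that supports lasting failure.

So use the stain to describe washout day, and award recovery to whichever line's cultures actually grow by your stated date.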